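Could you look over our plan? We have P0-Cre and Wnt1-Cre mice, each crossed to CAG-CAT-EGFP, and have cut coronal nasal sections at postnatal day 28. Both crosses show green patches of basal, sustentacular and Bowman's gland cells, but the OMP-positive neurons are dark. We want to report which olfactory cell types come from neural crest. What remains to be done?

Change the reporter before excluding neurons. Your crosses share its blind spots: CAG-CAT-EGFP can miss receptor neurons with either driver, whereas P0-Cre with ROSA26-lacZ labels a subset.

1. Breed P0-Cre to ROSA26-lacZ, keeping your existing cross for comparison.
2. Cross both reporters to a germline Cre. At day 28, divide labelled OMP-positive cells by all OMP-positive cells, and repeat for the other cell types. A fraction well below 100% makes negatives uninformative.
3. That control tests expression, so also confirm that each reporter recombines at the stage when your drivers act.
4. Stain for GFP and β-galactosidase, using tyramide amplification for the latter. Set thresholds on identically processed Cre-negative sections.
5. Sample widely, since labelling is patchy, and report fractions by animal, cell type and reporter.

Before calling positive neurons crest-derived, repeat with Wnt1-Cre on the validated reporter and look for local Cre expression. Results differ among laboratories, and silencing in neurons remains unproven, so check whether the reporters disagree in your own colony.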